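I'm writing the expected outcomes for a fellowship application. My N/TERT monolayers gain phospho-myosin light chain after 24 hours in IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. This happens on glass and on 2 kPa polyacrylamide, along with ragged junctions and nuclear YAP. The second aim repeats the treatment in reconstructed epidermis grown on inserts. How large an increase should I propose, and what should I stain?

Propose a decrease, and leave its size to a pilot with independently grown tissues, because no general fold change is established. Your gel result makes an increase look safe, but softness alone does not give a monolayer the organization of epidermis.

Build the prediction from untreated sections. Phospho-Ser19 myosin light chain is usually strongest in basal cytoplasm, while the Thr18/Ser19 form traces spinous and granular cell borders. Your cytokines weaken those junctions and impair differentiation, which is a plausible, unproven reason for signal loss. Expect both stains to fade by 24 hours and the borders to fragment.

For each model, calculate (treated mean − background)/(control mean − background), then examine tissue layers and border continuity. Add E-cadherin, β-catenin and keratin 10, with a 48-hour harvest. Verify stimulation through IL-36γ induction and parallel monolayers.

You can still predict damaged junctions and a higher nuclear/cytoplasmic YAP ratio, since both occur whichever way myosin phosphorylation moves. Tell reviewers that the reversal rests largely on immunostaining in a single line, and describe your endpoint as phosphorylation, since you are not measuring force.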